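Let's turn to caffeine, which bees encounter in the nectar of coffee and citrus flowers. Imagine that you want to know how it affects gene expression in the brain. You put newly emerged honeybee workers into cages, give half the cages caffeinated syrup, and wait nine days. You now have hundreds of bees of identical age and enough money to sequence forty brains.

Which forty? Sharing a birthday doesn't make these bees equally mature. By day 8, even in the dark, some resemble foragers and others nurses. That divide can involve ten times as many brain genes as a microbiota treatment, and it could masquerade as caffeine's effect. So classify first. Measure each bee's cuticular hydrocarbons, cluster them alongside known nurses and foragers, and confirm that the forager-like group is lighter, with shrunken hypopharyngeal glands. Then balance states across treatments. If caffeine itself shifts the proportions, choose randomly and report results with and without adjusting for state.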